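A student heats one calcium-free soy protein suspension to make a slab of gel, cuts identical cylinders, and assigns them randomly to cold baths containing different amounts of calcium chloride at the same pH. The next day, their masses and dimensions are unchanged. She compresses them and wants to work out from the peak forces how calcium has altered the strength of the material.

The usual approach compares peak forces, which can confuse network strength with defects. Write force approximately as F = A × S × D, where A is area, S is intact strength and D is the fraction of strength remaining given any voids.

Calcium added before heating can weakly gel a suspension, trapping bubbles that heat coarsens, so D varies between treatments. Here, calcium entered after one slab had set, so all groups share D and A on average. Both cancel, leaving F/F₀ = S/S₀ relative to the control. She can compare mean forces as usual.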